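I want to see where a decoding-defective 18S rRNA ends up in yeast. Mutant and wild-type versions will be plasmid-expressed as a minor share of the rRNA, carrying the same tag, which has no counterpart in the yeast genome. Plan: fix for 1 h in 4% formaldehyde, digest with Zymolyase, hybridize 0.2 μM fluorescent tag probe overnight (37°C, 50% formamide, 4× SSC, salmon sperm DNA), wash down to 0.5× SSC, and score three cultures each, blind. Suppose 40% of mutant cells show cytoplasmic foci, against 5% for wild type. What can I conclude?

Your probe has to find a minority target among roughly 200,000 ribosomes per cell, so off-target binding deserves a thought. If 1 to 5% carry the tag, you have a few thousand to ten thousand targets, outnumbered twenty to a hundredfold. However, short accidental matches should melt in 50% formamide and the low-salt wash. More decisively, both strains contain the same untagged RNA and receive the same probe. Background would explain 40% against 5% only if a minor mutant population created probe-binding structures that excluded the tagged RNA itself, which is unlikely. An untagged strain would conveniently define the background.

The probe should not run out either. At 0.2 μM, 20 μL holds about 2 × 10^12 molecules, against roughly 10^10 targets in a million cells, and overnight is ample for an oligonucleotide to enter digested cells.

Decoding-defective 18S is degraded faster, so its diffuse signal may be dimmer and its foci easier to see. But foci bright enough to score need a substantial local excess of tag, and modest dimming is unlikely to create an eightfold difference. Comparing absolute focus intensities in your existing images will show how much contrast contributes.

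You can conclude that the decoding defect causes tagged 18S rRNA, or tag-bearing fragments of it, to concentrate in cytoplasmic foci. P-bodies associated with nonfunctional rRNA decay are the likeliest candidates. Naming them requires colocalization with a marker such as Dcp2, and accumulation alone does not show that degradation happens there.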